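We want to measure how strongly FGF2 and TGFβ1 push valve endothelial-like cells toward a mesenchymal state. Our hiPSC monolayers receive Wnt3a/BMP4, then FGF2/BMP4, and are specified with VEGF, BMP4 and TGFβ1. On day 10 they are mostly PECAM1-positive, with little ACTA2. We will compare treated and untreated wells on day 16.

The measured effect is induced minus control, and control equals starting value plus drift. Drift therefore subtracts from the effect, and day-10 staining measures only the starting value. BMP4 and TGFβ1 themselves promote this transition, so they probably feed the drift. Omit both: specify these progenitors in E6 with 100 ng/mL VEGF alone from day 4, and continue that dose in controls through day 16. Evidence is limited, and results and timing differ between labs, so confirm that your day-16 controls retain PECAM1 and nuclear NFATC1.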